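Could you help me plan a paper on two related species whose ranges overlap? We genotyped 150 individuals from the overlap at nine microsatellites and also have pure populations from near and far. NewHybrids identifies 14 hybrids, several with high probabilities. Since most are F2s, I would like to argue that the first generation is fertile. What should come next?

Hold the fertility claim, because you may have no hybrids. With so few markers, NewHybrids can misclassify something like 10% of pure individuals, though that estimate is tentative. Measure yours by simulating pure and crossed genotypes from your references and analyzing them identically. Multiply the fraction of pure genotypes miscalled by 150. Your 14 must exceed that expectation beyond its uncertainty. Then check each call in Structure (K = 2), in subsamples, and with and without references. Ideally, confirm with genome-wide SNPs, and write "putative hybrids" until the calls are confirmed.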